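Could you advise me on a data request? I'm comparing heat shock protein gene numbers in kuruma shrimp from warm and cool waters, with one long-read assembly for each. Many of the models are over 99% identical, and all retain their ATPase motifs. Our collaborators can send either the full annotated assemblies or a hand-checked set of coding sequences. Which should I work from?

With copies that alike, you need to know where the likeness stops. A gene embedded in a repeated element is tallied once per element, so unequal loads of that element look like unequal gene families.

Whiteleg shrimp has a multicopy integrated nimavirus whose cargo includes heat shock protein sequence. I can't say that your assemblies do, but if so, you might read viral load as thermal adaptation.

Ask for the assemblies. Intact motifs can't tell host paralogs from one gene on many viral copies, whereas the surrounding DNA can. Align the flanks, extend any common sequence to its termini, and run profile searches for viral polymerase and capsid genes. In each assembly, divide the unit's nonoverlapping matched length by its full length, and see whether that approaches the number of near-identical models. Remove those confirmed inside a virus before comparing host counts.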